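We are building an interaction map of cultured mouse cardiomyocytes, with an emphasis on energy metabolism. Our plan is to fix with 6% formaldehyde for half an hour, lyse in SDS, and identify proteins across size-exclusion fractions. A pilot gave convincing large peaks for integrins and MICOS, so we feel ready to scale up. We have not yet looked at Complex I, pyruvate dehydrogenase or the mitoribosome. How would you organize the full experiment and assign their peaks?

First establish that your fixation holds together complexes in or facing the matrix. MICOS cannot answer that, because this inner-membrane complex can survive while Complex I and the small mitoribosomal subunit come apart. In SDS, a protein's size reflects only what is covalently joined to it. Provisionally expect monomers for those two targets, and regard pyruvate dehydrogenase as at risk. Support for this pattern is limited to a little human cell evidence, so test it in your cardiomyocytes.

1. Immunoblot a formaldehyde series, probing Complex I, a small mitoribosomal protein and a known complex from each other compartment you need. Aim for tubulin mostly above dimers and GAPDH mostly no larger than tetramers, but assess the matrix separately.
2. Extract with 4% SDS, never exceeding 37 °C.
3. Separate in 0.2% SDS on a 1,000 Å column, which covers roughly 8 kDa to 2 MDa. Calibrate under the same denaturing conditions and collect through the monomer range.
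4. Heat the fractions to 95 °C to reverse the links, then prepare them for mass spectrometry.
5. For each peak, divide apparent mass by monomer mass. Ratios near one throughout a complex point to dissociation. Leave void peaks and ratios of about two or less out of the map.
6. Compute the median pairwise Pearson correlation among each complex's subunit profiles, and inspect where they peak. Similar monomers can correlate well without being bound.
7. Fractionate a native extract in parallel. A complex that is whole there but monomeric in the fixed sample was probably insufficiently crosslinked.

Build the map for any such complex from the native data. You could try other formaldehyde concentrations or an NHS-diazirine reagent, but neither is an established rescue, and it is unknown whether reagent access or chemistry is limiting.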